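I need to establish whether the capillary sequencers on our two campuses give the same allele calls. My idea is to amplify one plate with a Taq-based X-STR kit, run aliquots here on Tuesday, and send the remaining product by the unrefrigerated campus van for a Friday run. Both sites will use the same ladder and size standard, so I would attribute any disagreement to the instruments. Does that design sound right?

Your design confounds instrument with product age. Taq keeps acting after PCR, giving Y43CS Y-STR products a peak about one base longer that grows even when refrigerated and replaces susceptible alleles within days at room temperature. I wouldn't assume your X-STR kit is exempt until fresh and stored aliquots agree on one instrument. Immediate freezing at −20°C, EDTA at about 3 mM, or three volumes of formamide prevents the shift. For the van journey, add 30 µL formamide per 10 µL straight after cycling, then divide that mixture between the campuses.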